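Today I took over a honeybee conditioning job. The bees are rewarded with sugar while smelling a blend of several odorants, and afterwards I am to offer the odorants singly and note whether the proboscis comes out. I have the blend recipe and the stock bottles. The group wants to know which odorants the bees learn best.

If I just use the recipe's concentrations, even a weakly learnt odorant may get a yes, and real differences could disappear. So I will also test them all at one shared dilution, about tenfold below the weakest in the recipe. If that is 1:100, I need 1:1000. There, well learnt odorants should keep drawing responses while the rest fade. Separate bees must show that each can be learnt and discriminated at that level. Tenfold is a lightly tested starting point, so I will pilot it with our equipment.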